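How much of what a bead captures was it designed to capture? I have been reading about DNA-coated beads for extracting lead. In dilute buffer they hold other metals too, and even control DNA holds lead, because the backbone and support are covered in nonspecific sites. What I take from this is that any extensive surface may have binding preferences of its own.

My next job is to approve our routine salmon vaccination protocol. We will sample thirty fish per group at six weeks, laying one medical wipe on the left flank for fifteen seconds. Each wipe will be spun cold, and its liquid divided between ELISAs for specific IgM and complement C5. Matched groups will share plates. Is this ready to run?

I am again looking at trace molecules passing through a solid that could keep a share of them. The wipe is my bead, and the proteins are my metals. The chemists measure what stays and overestimate recognition. I measure what leaves, so I would underestimate concentration. A constant proportional loss might preserve the group ranking, but weak samples could vanish altogether.

The analogy cannot tell me which protein is vulnerable, and the chemists' magnesium wash is no recipe for mucus. I need the particular facts for salmon: wipes preserve specific IgM but lose C5, probably by binding it, while gauze does the reverse and cotton loses both.

So I won't approve it yet. I will split scraped mucus into 300 µL aliquots, filter them with wipe, gauze or nothing, and compare both proteins on matched plates. If our brands behave as expected, I will add a separate gauze piece, in its own tube, for C5.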